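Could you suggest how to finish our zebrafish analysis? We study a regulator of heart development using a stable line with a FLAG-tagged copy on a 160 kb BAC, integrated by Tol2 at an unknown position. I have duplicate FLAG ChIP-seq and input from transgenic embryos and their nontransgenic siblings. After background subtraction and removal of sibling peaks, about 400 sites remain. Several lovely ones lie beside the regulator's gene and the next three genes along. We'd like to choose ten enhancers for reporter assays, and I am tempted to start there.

Hold off on those enhancers, because the neighboring genes may be on your BAC. Its reads map back to the original locus regardless of where Tol2 put it. If extra copies multiply both ChIP and input by c, subtraction gives c × (ChIP − input), which can turn faint background into convincing peaks. The siblings lack those copies, while both duplicates have them, so neither check protects you.

Here is what I would do.

First, look up the BAC's ends in your assembly. If there is no record, align its end sequences or look for a raised block in transgenic input relative to sibling input.

Second, count your calls between those ends. The uniform expectation is total peaks × clone length/mappable genome size, which for you is far below one. Count the adjacent 160 kb windows too, since developmental genes can have real clusters.

Third, and most important, move every peak inside the BAC to a holding list, even the loveliest. Comparing ChIP/input ratios between genotypes is also worthwhile, as dosage should cancel, but recount afterward because that fix is unproven.

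Fourth, run motif discovery using only the outside peaks.

Fifth, bring back a held peak only if something independent supports it, such as a strong motif close to a sharp summit. Scan random windows of the same width within the BAC interval. If they often match, the motif tells you little. The regulator's own gene gets no special treatment.

Finally, check that no cluster still tracks the clone's boundaries and that the held peaks have fewer motifs than the accepted ones. Then assign genes and pick your ten. Publish the coordinates and what you removed and brought back.

This precaution rests on little evidence, and dosage is the probable explanation rather than a demonstrated one. You may lose real sites that lack a motif. If the region's peak density and motif content look normal to begin with, marking its peaks may be enough.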